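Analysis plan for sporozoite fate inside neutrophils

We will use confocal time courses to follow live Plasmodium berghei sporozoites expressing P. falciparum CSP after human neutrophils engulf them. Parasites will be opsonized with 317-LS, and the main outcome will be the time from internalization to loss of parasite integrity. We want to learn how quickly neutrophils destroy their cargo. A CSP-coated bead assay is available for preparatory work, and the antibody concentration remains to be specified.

Beads will serve only to rank antibodies. Their uptake largely ceases below 100 ng/mL, yet 317-LS drives robust uptake at 5 ng/mL when sporozoites and neutrophils are spun together. Bead-active doses could also confound our outcome, because 317-LS kills sporozoites directly at 500 ng/mL. We will start at 5 ng/mL against a matched Fc-silent N297G control. Since a better dose may exist, we will titrate from 125 to 0.04 ng/mL, plus 1 µg/mL. We will image at a dose that clearly exceeds control uptake and leaves parasites viable without neutrophils.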